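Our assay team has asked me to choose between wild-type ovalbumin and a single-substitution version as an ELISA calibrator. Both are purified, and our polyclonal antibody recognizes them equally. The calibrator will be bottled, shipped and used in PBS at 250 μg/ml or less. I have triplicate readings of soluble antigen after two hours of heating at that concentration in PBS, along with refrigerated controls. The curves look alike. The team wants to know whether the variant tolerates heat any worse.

A quick verdict of "no difference" would confuse similar-looking curves with a precise estimate, so I need an interval before I answer.

I also ask myself whether PBS is the right medium. Buffer can hide a variant's instability when the protein's real home is crowded, as inside a cell, because abundant macromolecules encourage aggregation. For that question I would heat both proteins with and without 30% Ficoll. This calibrator, however, spends its whole working life in dilute PBS. The existing experiment already matches the conditions that matter, and Ficoll would add nothing to the decision.

I'll go ahead with the ordinary analysis. First I'll agree with the team on how large a drop in heat tolerance would matter. Then I'll convert the readings to percentages of each protein's refrigerated control, fit the two midpoints, and calculate variant minus wild type with a confidence interval. If the interval excludes a drop of that size, I'll report that the variant withstands this heat treatment about as well as wild type in our formulation.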